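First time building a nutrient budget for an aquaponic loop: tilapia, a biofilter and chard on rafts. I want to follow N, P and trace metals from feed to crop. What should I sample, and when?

Sample everything that enters, leaves or accumulates over one chard crop, about six weeks, once the biofilter is mature. For each item you need both a concentration and a mass or volume.

- Weigh feed daily and analyze each batch. Log all buffers and supplements, including iron.
- Meter make-up water and discharges, and analyze the source water at the start and end, since it can supply much of the zinc and copper.
- Sample loop water weekly at the same point before feeding, for ammonia, nitrite, nitrate, P, metals and pH. For dissolved metals, filter at 0.45 µm, then acidify below pH 2 with nitric acid. Chill nitrogen samples and run them within 48 hours.
- Measure every sludge removal, mix it well and freeze a proportional subsample for a weekly composite.
- Weigh the fish at the start and end, and record deaths. Analyze three to five whole fish each time, or use published composition if rough N and P figures will do.
- Analyze chard at transplanting and every cutting, including trimmings, with roots separate at the end. Use three composites of about five plants, dried at 65 °C.
- Sample biofilter media, wall film and settled solids at the start and end, from known volumes or areas.

For each element, subtract outputs and increases in storage from inputs, and report the remainder as unaccounted for. Closing within 10 to 20% is good for a first attempt. Check P first, because it has no significant gaseous loss. If P balances and N doesn't, denitrification is the likely reason.

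Calculate crop uptake from tissue concentration times dry mass. Disappearance from the water will overstate it, because iron, manganese and phosphorus also collect in sludge, biofilm and root coatings. If money is tight, run water metals only at the start and end, and keep the sludge analyses. Draw that first set of samples on transplant day, since you can't reconstruct starting stocks later.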